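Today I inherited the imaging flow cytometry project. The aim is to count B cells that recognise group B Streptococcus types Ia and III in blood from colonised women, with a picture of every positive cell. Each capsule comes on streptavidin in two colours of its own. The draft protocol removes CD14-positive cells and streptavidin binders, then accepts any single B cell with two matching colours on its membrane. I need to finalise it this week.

A picture tells me where the probe sits, but it cannot tell me which receptor holds it. These capsules bear sialic acid, so Siglecs could give an irrelevant B cell convincing membrane staining in both colours. Neither the CD14 nor the streptavidin exclusion would catch it.

I will put 10 µg/mL unlabelled anti-Siglec-9 on the cells ahead of the probes, and accept only cells displaying one serotype's pair alone. Since the block is not widely validated, I will image an untreated portion too, checking that blocking reduces mixed-serotype cells while sparing the rest.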